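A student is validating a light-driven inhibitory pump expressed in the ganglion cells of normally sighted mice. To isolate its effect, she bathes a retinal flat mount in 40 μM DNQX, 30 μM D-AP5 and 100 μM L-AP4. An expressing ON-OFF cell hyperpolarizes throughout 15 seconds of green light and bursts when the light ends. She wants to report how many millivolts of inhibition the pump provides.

**1. Can she credit the whole response to the pump?**

She cannot yet do so. This mixture can leave cone input to OFF bipolar cells partly functional, probably through GluK1 kainate receptors. Light then removes excitation and darkness restores it, mimicking both the pump's inhibition and a rebound.

**2. How should she obtain the number?**

She should measure it with the GluK1 antagonist ACET present at 1 μM. To verify blockade, she records in plain medium and after successive additions of L-AP4, D-AP5 plus DNQX, and ACET. Each time, she subtracts baseline from the lower voltage envelope during the step's last five seconds and assesses the burst separately. Cells kept equally long without ACET reveal any delayed action of the earlier drugs.

**3. Will her preparation necessarily leak?**

It may not, because the evidence covers little beyond one cell type and laboratories disagree. She should repeat the series in matching cells from retina without the pump, using the same light. A hyperpolarization that ACET largely removes indicates leakage. Silent population spike recordings would not exclude it.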